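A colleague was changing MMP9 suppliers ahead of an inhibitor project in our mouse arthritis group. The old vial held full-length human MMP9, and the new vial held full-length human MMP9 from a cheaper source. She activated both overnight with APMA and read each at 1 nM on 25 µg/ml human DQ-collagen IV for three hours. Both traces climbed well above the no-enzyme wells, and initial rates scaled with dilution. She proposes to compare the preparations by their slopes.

Her plan is sound. This substrate becomes misleading when mouse MMP9 is in the comparison, because limited evidence suggests that active mouse enzyme at 1 nM leaves human DQ-collagen IV at blank level. That would call for gelatin or a peptide instead. Here both enzymes are human, and both clearly cleave the substrate, so the group's interest in mice has no bearing on the measurement. She should subtract the blank slope from each initial slope, divide by enzyme concentration, and compare the two values as planned.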